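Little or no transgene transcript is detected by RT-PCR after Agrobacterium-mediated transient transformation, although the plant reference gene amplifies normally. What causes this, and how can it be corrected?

The likeliest cause is that too few cells received T-DNA, since normal reference amplification shows that the RNA and reverse transcription are broadly sound. In order of likelihood, consider the following:

1. Delivery was poor. Use a fresh, plasmid-verified culture at an OD600 of about 0.5, induced for 2 to 3 hours in 10 mM MES (pH 5.6), 10 mM MgCl2 and 150 µM acetosyringone. Infiltrate young tissue and keep it near 22 °C, because heat inhibits transfer.
2. Sampling missed the expression. Harvest only the treated area at 2, 3 and 4 days. With whole seedlings, choose the organ by GUS staining, since expression may be far from the wound. Young ice plant seedlings given EHA105, for example, express mainly in cotyledons even when the root is cut.
3. The transgene assay is insensitive. Test a plasmid dilution series, and aim for a 100 to 200 bp product near the 3′ end.
4. The transcript is silenced or weakly expressed. Co-deliver p19 if the signal fades early, and check the construct sequence and the promoter's suitability.

To separate these quickly, run an intron-containing GUS control alongside. Little staining implicates delivery, whereas strong staining in the tissue you sampled points to your construct or assay. If delivery stays poor, try another strain, such as EHA105 or AGL1, or use protoplasts.

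Always treat the RNA with DNase and include a no-RT control, because residual Agrobacterium DNA readily gives false positives.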